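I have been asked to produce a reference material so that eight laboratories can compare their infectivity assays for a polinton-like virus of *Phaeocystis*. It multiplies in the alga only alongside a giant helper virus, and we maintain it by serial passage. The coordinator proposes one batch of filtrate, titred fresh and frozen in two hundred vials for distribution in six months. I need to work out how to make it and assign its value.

The comparison depends on what is infectious after thawing. Free mavirus-like virophages of *Cafeteria* lose all infectivity when frozen. If ice damage to the particle is responsible, mine could be vulnerable too, but it is a different virus and may be fine.

So I will split a fresh filtrate, titre one part immediately, and freeze replicate vials exactly as proposed. I will titre those by endpoint dilution with and without helper, including helper-only controls. Genome counts will not do, since dead particles still contain DNA. Any cryoprotectant must pass the same test.

If infectivity survives, I will assign the value from thawed vials and recheck it near dispatch.

If it does not, mavirus suggests a fallback: integrate the virus without helper into a host free of inducible elements, freeze cloned carriers, then induce with helper and amplify. That would work here only if my virus integrates and reactivates, which I would have to demonstrate. Otherwise I will distribute fresh, chilled material for assay on an agreed day.

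I am keeping the passages going and freezing only a pilot batch this week.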